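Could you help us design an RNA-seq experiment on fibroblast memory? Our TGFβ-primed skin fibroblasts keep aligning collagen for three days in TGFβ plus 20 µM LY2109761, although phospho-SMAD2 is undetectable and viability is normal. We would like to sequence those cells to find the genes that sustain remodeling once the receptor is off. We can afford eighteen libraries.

Titrate the inhibitor against collagen alignment before making any libraries. LY2109761 can block remodeling near 2 µM yet drive it through MEK–ERK at 20 µM in viable, SMAD-silent cells, so your memory genes could be a drug response.

Run threefold steps from 0.25 to 20 µM, with and without TGFβ, in matched DMSO. The turning point is uncertain, so locate it in your cells. A rebound at the top, with drug-only gels exceeding vehicle, implicates the compound. Pursue memory only if alignment persists at low doses that silence SMAD without stimulating ERK or remodeling.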